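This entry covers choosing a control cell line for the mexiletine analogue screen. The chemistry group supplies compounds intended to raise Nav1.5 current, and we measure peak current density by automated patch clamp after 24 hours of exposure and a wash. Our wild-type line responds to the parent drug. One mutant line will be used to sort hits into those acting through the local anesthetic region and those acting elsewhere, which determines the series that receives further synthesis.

1. Build the line with Y1767A. Mexiletine's enhancement requires Y1767 but survives F1760A, the standard mutation for acute block, so an F1760A line could misclassify good hits as acting elsewhere.
2. Validate it with 100 µM mexiletine. Treated divided by vehicle current density should exceed one in wild type and approach one in the mutant.
3. Compare those ratios for every hit with a line-by-treatment interaction test, because analogues may make different contacts.
4. Label hits that lose their effect as provisionally region-dependent, since altered folding or gating could also remove a response.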